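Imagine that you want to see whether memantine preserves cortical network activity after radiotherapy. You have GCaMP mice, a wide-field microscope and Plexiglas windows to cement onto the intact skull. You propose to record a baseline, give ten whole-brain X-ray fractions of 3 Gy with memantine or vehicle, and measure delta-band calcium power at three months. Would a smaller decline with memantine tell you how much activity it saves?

Only if the view holds steady, and remember that you have irradiated the window too. X-rays can make these windows optically worse. We have just anecdotes for that, and changes in the plastic or cement are merely a guess at why. Still, any optical loss would get mixed into your estimate of protection. Will shams rescue you? No, because their windows never meet the beam.

Now, don't blame every weak signal on the window. Even with implantation after irradiation, expect delta power at three months to be roughly two-thirds below that of younger, unirradiated mice, though age may explain some of that gap.

So measure the optics directly. If you must have baselines, first implant a few mice, irradiate half, and sham-treat the rest under the same anesthesia. Follow clarity, reflectance and vessel sharpness at fixed settings for three months, and proceed only if both groups stay clear.

For our memantine question, you can do without baselines. Randomize age-matched mice to radiation or sham, each with drug or vehicle, then implant afterwards and verify equal clarity.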